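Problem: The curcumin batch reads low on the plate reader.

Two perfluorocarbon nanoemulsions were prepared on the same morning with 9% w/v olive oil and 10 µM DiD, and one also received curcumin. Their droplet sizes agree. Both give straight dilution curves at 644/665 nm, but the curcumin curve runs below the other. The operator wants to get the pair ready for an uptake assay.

The usual first move is to remake the batch, blaming pipetting because curcumin's absorption is so remote from DiD's. Expect the gap to return. Curcumin can suppress DiD within shared droplets, and water leaves those droplets largely intact, so straight curves do not establish compatibility.

Remake both emulsions identically with DiR, which curcumin seems barely to affect. Resuspend, read at 750/780 nm at fixed gain, and compute (loaded − blank)/(drug-free − blank) for every dilution. Evidence for this swap is sparse, so confirm a ratio of 1 within the spread of independent batches. If DiD must stay, calibrate each formulation separately.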